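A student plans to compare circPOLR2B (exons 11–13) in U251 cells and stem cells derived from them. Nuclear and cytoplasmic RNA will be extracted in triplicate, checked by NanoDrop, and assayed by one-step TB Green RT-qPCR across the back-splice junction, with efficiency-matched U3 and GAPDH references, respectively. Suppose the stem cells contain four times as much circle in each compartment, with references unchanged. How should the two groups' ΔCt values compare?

ΔCt is the circle's Ct minus the reference's Ct. With efficiencies near 100%, product doubles each cycle, so four times as much template reaches threshold log₂4 = 2 cycles earlier. Because the references are unchanged, that whole shift appears in ΔCt.

NanoDrop would not reveal carried-over genomic DNA, so could DNA imitate the circle? Primers across the junction of exon 13 with exon 11 point away from each other on the normal gene and give no product. Even a tandem duplication would ordinarily leave intronic sequence between those exons, so it would not recreate the short, spliced amplicon. Nothing suggests such an unusual rearrangement in these related cells, and DNA carryover should not alter the comparison.

Each compartment is compared between cell types using its own reference, U3 for the nucleus and GAPDH for the cytoplasm. The stem cells' ΔCt should be about 2 cycles lower than that of the parental U251 cells in both compartments, giving ΔΔCt ≈ −2 and a relative abundance of 2² = 4.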